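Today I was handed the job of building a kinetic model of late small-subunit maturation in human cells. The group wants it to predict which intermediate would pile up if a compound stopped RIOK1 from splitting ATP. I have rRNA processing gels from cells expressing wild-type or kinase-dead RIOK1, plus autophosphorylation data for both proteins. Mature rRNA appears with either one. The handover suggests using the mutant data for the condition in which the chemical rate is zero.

The whole prediction hangs on that zero, and I cannot justify it. Poor autophosphorylation does not rule out splitting one ATP and keeping the products. Indeed, D324A seems to sit on matured subunits with ADP and a phospho-aspartate, though this is a structural inference with no rate attached. If I encode blocked release as blocked chemistry, I may predict the wrong intermediate.

I will give binding, ATP cleavage and product release separate rates, and keep two models, with rRNA processing triggered by either binding or ATP cleavage.

To choose between them, I need uncleaved particles from RPS26-depleted cells, tested with and without added RPS26. I will request mature/(mature + precursor) for both proteins after an hour in buffer, 1 mM ATP or 1 mM AMP-PNP. Analogue stimulation would favour binding, while failure would leave both models standing.

The mutant's chemical rate must come from a single-turnover time course with alpha-labelled ATP and denatured samples, because free phosphate misses retained products. Meanwhile, I will report both predictions.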